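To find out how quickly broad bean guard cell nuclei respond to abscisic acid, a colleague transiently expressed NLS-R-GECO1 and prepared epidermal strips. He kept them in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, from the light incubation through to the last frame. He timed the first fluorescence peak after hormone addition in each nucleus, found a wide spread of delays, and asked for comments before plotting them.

These delays cannot yet be assigned to the hormone. In Arabidopsis, the 20 µM CaCl₂ in this medium is sufficient to cause irregular nuclear peaks, high KCl notwithstanding. If bean shares that sensitivity, some first peaks would have occurred anyway, and their shape will not reliably identify them.

He should retain the complete medium for three hours of opening in light, then change to the same medium minus CaCl₂ immediately before a five-minute baseline. The hormone should arrive in that medium as well, so that only one thing changes. He can image at ten-second intervals for 45 minutes, then test silent nuclei with 100 mM CaCl₂ for five minutes. The event to time is the first rise and fall of at least 0.5 in (F − F₀)/F₀, with F₀ the baseline average and the threshold checked against noise.

Because the Arabidopsis evidence is narrow and may not transfer, he should begin with full-length solvent controls in both media and confirm that bean cells remain hormone-responsive without added calcium.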